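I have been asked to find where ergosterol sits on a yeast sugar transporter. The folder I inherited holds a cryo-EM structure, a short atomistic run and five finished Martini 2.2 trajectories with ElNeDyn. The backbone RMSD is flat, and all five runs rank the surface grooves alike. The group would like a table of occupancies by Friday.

Before I tabulate anything, I need to know whether these grooves kept their shape. The springs join backbone beads, so an aromatic ring that belongs against the core could have rolled into the bilayer without disturbing that RMSD. Five runs of one model could all do it.

I will map the cryo-EM structure to beads and, for every bulky residue in or beside a groove, measure from its outermost bead to a core backbone bead. Then I will follow those distances through the trajectories. A ring that stays out in the lipid is suspect if both the structure and the atomistic run keep it tucked in. My atomistic run is short, so it may need extending.

For each suspect, I will calculate occupancy separately in inward and outward frames. If they differ, or inward frames are scarce, Friday's table must wait. I will restart from the correct orientation, restraining that internal distance through equilibration and all of production, and report both versions. Stable or naturally mobile residues stay free. I cannot say how common these flips are, so my own traces must decide.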